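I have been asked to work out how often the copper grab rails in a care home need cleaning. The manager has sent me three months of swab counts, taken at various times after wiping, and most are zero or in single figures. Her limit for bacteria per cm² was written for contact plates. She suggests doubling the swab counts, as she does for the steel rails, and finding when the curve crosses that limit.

That doubling could give me a far too long cleaning interval. On copper, contact counts can exceed swab counts 100- to 1,000-fold, probably because damaged cells revive on gel but die during swab processing. Those laboratory figures may overstate the gap here, so I need my own. I will sample equal, neighbouring patches both ways on copper and steel, calculating mean log10(contact) − mean log10(swab) for each metal. Blank swabs make that gap a lower bound. Then I will set the interval from a fresh contact-plate time course, matching her limit.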